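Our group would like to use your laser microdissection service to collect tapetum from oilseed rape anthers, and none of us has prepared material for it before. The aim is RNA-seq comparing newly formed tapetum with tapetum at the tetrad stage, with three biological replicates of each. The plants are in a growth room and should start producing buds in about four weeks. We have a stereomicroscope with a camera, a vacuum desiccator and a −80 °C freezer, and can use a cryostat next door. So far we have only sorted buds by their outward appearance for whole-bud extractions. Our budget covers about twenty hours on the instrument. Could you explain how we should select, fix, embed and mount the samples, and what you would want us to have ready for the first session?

I'd use ethanol and acetic acid fixation followed by cryosectioning, with anthers staged by their contents, since outward appearance won't reliably separate your stages.

Use the first buds for calibration. Photograph and measure about 30 spanning 0.5 to 4 mm, recording anther length too. Find tetrads by squashing anthers under a borrowed compound microscope, and identify newly formed tapetum in sections stained with toluidine blue. Then collect about ten buds per stage per replicate, using separate plants for each replicate and the same time of day. Check one anther from every tetrad bud.

Put samples straight into fresh, ice-cold 3:1 ethanol:acetic acid, opening the smallest buds and dissecting anthers from larger ones. Apply gentle vacuum for 15 minutes, replace the fixative and leave overnight at 4 °C. Infiltrate with 10% then 15% sucrose in RNase-free PBS, for a few hours each in the cold. Align in OCT for transverse sections, freeze in chilled isopentane and store sealed at −80 °C.

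Cut at 10 to 12 µm and about −20 °C onto RNase-free PEN membrane slides, confirming the slide format with us before ordering. Ideally cut on the day, remove the OCT in cold 70% ethanol, dehydrate to 100% and dry. Transport slides sealed with desiccant on dry ice, and let them warm before opening, because condensation reactivates RNases. If the young tapetum is indistinct, low-temperature wax embedding gives better morphology, at some risk to RNA quality.

Before booking, extract RNA from spare processed sections, aiming for a RIN of about 7 or above. Bring that result, annotated reference images, three or four slides per stage, compatible collection tubes and lysis buffer from a low-input RNA kit. I'd spend two hours on a pilot to measure cutting speed and yield, allow 2.5 hours per sample and keep three in reserve. Aim initially for 500 to 1,000 cells each, and use the same low-input library method for all six.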